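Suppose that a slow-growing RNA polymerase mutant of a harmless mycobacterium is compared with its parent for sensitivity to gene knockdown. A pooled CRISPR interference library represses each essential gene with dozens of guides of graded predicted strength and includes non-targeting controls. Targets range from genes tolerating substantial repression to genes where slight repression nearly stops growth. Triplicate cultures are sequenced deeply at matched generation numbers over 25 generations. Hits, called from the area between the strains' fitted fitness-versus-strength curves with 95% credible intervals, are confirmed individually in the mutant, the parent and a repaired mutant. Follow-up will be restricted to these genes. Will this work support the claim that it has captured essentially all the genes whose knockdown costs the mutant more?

The mutant grows more slowly, so at equal times its guides would seem less depleted. Sampling at matched generations largely removes that problem, and the non-targeting controls give each strain its own baseline. A second mutation could also masquerade as an effect of the polymerase, but the repaired strain would expose it. I would therefore trust the confirmed hits. Completeness, though, depends on the genes that were never called, and none of those gets retested.

Could noise hide many of them? With dozens of guides, triplicates and deep sequencing, I doubt it for most targets. A fitness difference of a tenth of a doubling per generation compounds to nearly sixfold over 25 generations, which should be easy to see, provided that some guides fall in the range where the strains differ.

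That proviso troubles me, because even a weak guide represses somewhat, and some of these genes barely tolerate repression. Suppose the weakest working guide removes a tenth of the product, while the parent stalls after losing eight percent and the mutant after losing four. The mutant is twice as sensitive, yet every working guide stops both strains. Arrested cells halve in frequency with each population doubling, so both sets of counts fall about a thousandfold in ten generations. The fitted curves lie on the same floor, with almost no area between them, and the credible interval could even be narrow. Deeper sequencing cannot supply the missing gentle knockdowns. These misses would also be systematic, probably concentrated in processes such as transcription and translation, where a polymerase mutant might well be especially fragile.

I am fairly confident that the work will not support a claim to have captured essentially all such genes. I would claim a validated set among genes whose guides resolve a graded response, and report those already near maximal depletion with the weakest guides in both strains as unresolved, since real differences risk being hidden there.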